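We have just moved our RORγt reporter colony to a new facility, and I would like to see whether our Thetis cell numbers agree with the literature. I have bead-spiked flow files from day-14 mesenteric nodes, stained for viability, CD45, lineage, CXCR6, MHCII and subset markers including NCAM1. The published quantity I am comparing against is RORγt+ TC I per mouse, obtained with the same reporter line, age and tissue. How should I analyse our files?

Match the published gating sequence, including the RORγt-positive step. Your comparison is meaningful only if both numbers describe the same population.

A reporter gate misleads when its output is taken as total TC I, since weak RORγt expression leaves roughly half of that subset below threshold in two-week-old mesenteric nodes. Your benchmark, however, is specifically RORγt+ TC I. Reporter-negative cells fall outside that definition, and including them would make your colony look richer in these cells than it is.

Start with viable single CD45+ cells, apply the same lineage exclusions as the reference, and take the CXCR6−, RORγt+, MHCII+ population. Identify TC I within it using the published subset boundaries. Take care to set the reporter cutoff against a mouse lacking the reporter, because small shifts matter for dim cells.

Multiply each animal's gated events by the ratio of beads added to beads acquired, then divide by the fraction of its sample that you stained. Label the result "RORγt+ TC I per mouse" and compare the spread across your animals with the published values.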